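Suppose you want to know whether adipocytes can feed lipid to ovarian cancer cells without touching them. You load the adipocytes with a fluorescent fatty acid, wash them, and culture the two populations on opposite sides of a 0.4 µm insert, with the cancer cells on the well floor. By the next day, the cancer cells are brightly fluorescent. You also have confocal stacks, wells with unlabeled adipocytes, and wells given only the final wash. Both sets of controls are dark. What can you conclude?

These images arise when label leaves a donor, travels through the medium, crosses a pore, and accumulates in a recipient. The pore matters when lipid rides in something large, such as a big microvesicle or a released droplet. Then recipients may stay dark even though contact is unnecessary, and you would need unfiltered conditioned medium to find that out.

But look at our recipients. They are bright. Enough lipid crossed to be seen, as you might expect from adipocytes, which release plenty of fatty acid. There is no missing signal to explain, so we analyze the experiment in the ordinary way.

First, inspect the lower chamber and confirm that no adipocytes were spilled into it. Your claim rests on the populations having stayed apart.

Second, outline the cancer cells and measure their fluorescence, using images taken with identical settings. Subtract the value from wells with unlabeled adipocytes, which accounts for the cells' own glow.

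Third, make the same measurement in the wells given the final wash. They tell you how much signal leftover dye could supply. Ours are dark, so carryover does not explain the result.

Fourth, step through the confocal stacks. You want to see label within the cytoplasm, because material resting on a cell can look like uptake in a flat image.

Fifth, summarize the corrected intensity for each well, and check that the effect holds across independent adipocyte preparations.

If those checks hold, state your conclusion plainly: the adipocytes transfer labeled lipid to these cancer cells without contact, and at least some of it travels in a form that passes 0.4 µm pores. You have not identified the carrier or measured everything the donors release, but your question required neither. The insert experiment has answered it, and you need no additional format to trust that answer.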